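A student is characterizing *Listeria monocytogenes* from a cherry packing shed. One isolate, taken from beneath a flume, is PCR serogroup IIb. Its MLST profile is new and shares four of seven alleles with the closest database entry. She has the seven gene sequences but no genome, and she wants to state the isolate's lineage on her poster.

**1. She should first place the isolate on a sequence tree. How is that done?**

She concatenates the seven sequences, aligns them with references from lineages I through IV, and runs neighbor joining. Clear clustering with one lineage gives the answer, while weak support or disagreement among loci calls for a genome. Six alleles shared with a member of an established clonal complex would normally have spared her this work, but she has only four.

**2. Why can't she read lineage I from the PCR, even after repeating it?**

The IIb marker, ORF2819, is also found in certain lineage III strains, which will test positive every time. Lineage III can be abundant in fruit facilities, so she cannot dismiss it for an unfamiliar genotype. Still, IIb usually indicates lineage I, and newness alone establishes nothing.

**3. What should the poster say if the isolate falls within lineage III?**

It should give lineage III, note the IIb pattern separately, and claim no serotype. Until the tree is ready, it should call the lineage unconfirmed.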